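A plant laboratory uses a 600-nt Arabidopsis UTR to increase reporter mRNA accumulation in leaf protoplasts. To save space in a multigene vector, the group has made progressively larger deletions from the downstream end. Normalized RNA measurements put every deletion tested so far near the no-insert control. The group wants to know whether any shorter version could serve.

Extend the deletions until whole structural domains are gone, even though smaller deletions failed.

The reason lies in how nested constructs arise. Neighboring constructs share nearly all their sequence, including any leftover piece of a damaged domain. If that piece mispairs with the functional core, they can all fail for one reason, although the domain itself is unnecessary. A required domain and an interfering leftover thus give identical early data. They predict different outcomes after complete removal, when only interference can be relieved.

Accordingly, predict or probe the structure and put several endpoints at 5–10 nt intervals just past each domain's core-facing edge. Without a dependable model, use 20–25 nt steps. Compute (deletion − no insert)/(intact UTR − no insert), and judge it against control scatter. The shortest consistently active version defines the working boundary. Continue until deeper cuts, including loss of another whole domain, remain inactive.

Support for such recovery is narrow, and mispairing is unproven. If nothing recovers, retain the original end. Retest any shortened version in the final vector, where it may need flanking sequence.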